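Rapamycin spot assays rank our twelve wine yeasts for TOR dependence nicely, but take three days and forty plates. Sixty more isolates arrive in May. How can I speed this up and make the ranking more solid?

Switch to 96-well liquid growth curves. Try vehicle plus seven threefold rapamycin dilutions from 200 nM, with constant DMSO. Start log-phase cells at OD600 0.05 and read for 24 hours at 30°C. All 72 isolates fit on about eight plates per replicate, including blanks and a shared reference strain.

Rank by IC50, using area under the curve relative to each isolate's own vehicle control, so slow growers don't look sensitive. Run three independent cultures and treat close scores as ties.

Validate on your twelve before May. For flocculent isolates, or if reader time is short, pin 96 colonies per agar plate and measure them from photographs. Rank agar and liquid results separately, as they can disagree.

Since rapamycin response also reflects drug entry, efflux and FKBP12 function, check the extremes with caffeine or an Rps6 phosphorylation blot before calling it TOR dependence. Prefer the blot for tolerant isolates, because both drugs could fail to inhibit TOR fully and so understate dependence.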